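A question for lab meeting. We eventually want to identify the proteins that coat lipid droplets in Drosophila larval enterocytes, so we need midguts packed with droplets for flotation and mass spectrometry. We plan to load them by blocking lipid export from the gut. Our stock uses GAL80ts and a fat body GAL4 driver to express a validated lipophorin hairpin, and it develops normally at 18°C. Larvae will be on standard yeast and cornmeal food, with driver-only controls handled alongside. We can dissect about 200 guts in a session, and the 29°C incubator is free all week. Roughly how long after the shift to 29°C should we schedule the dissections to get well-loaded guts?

Lipophorin is made in the fat body and collects lipid from the gut, so the hairpin acts at a distance. After the shift, GAL80 must lose activity, the hairpin must accumulate, and the message must fall. Protein already circulating will keep working until it is cleared or diluted by growth, and only then will enterocytes build up a large backlog. Because lipophorin is a reusable shuttle, I expect this to take days, with little useful loading after one night.

The warmth that releases GAL4 also speeds development. At 29°C, normal larvae go from hatching to wandering in roughly three to three and a half days. If we shifted third instars for the convenience of larger guts, they would probably stop feeding before their existing lipophorin was depleted. The shift therefore has to come early, when rapid growth will also help dilute the remaining protein.

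Standard food is not especially fatty, but its carbohydrate supports fat synthesis in the gut, so I see no need for an oil supplement. Heat could alter lipid storage by itself, but the driver-only larvae share that exposure. Leaky expression at 18°C seems unimportant given the stock's normal development.

Loss of lipid delivery will probably slow growth, leaving smaller larvae than the controls. That may reduce material per gut, but it also prolongs feeding and gives us some scheduling margin. Waiting five or six days would risk collecting droplets from sick tissue, which is a poor trade for a proteomic study. Two hundred guts should at least support a first flotation.

I would collect eggs at 18°C, shift the larvae within about a day of hatching, and book the dissections for 72 hours later, taking only animals still feeding. As a single check, I would stain a few guts from each genotype for neutral lipid at 48 hours, to confirm that loading has begun before committing the session. I am moderately confident in three days, with an uncertainty of about a day.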